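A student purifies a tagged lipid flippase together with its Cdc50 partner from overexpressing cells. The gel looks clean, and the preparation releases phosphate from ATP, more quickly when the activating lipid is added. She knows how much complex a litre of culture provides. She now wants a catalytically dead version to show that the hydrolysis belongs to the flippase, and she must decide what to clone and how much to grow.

**What would most people try first, and why can it fail?**

They would change the phosphorylated aspartate to asparagine and grow the usual volume. This can sharply reduce expression of both subunits, as D560N does in yeast Drs2p–Cdc50p. Contaminants travelling with the complex are then depleted too, so lost activity cannot identify the responsible protein.

**Which control should she prefer?**

She should change the glutamate in the actuator domain's dephosphorylation motif to glutamine. The Drs2p version, E342Q, keeps its partner and purifies at wild-type levels. Her control should show normal amounts of both subunits, a similar background and no extra hydrolysis with activating lipid. The aspartate mutant remains useful when she needs no phosphoenzyme to form.

**How much should she grow?**

The yield evidence is qualitative and covers one complex, so she must measure her own. She should blot both subunits in equal amounts of membrane protein from small parallel cultures, then compare pilot eluates representing equal culture volumes. If r is mutant yield per litre divided by wild-type yield per litre, she needs her usual volume divided by r.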